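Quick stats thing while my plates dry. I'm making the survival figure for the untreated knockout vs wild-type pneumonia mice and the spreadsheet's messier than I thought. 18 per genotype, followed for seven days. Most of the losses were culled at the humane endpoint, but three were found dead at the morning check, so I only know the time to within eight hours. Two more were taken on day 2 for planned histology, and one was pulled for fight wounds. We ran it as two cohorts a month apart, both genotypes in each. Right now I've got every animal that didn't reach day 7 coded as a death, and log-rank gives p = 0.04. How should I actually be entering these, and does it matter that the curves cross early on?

Only disease-related losses should count as deaths. Use one row per mouse, with genotype, cohort, time and status:

1. Code humane endpoint culls as events (1) at cull time.
2. Code the three found dead as events at discovery, then check that using their last-seen-alive times changes little.
3. Censor (0) the histology mice at day 2, assuming they were preselected.
4. Censor the wounded mouse at removal, and rerun as an event if infection might have contributed.
5. Censor survivors at day 7.

Run a log-rank test stratified by cohort. With three fewer events, p could move either side of 0.05.

An early crossing involving a couple of mice is usually noise. If it's substantial, log-rank loses power, so also report the seven-day restricted mean survival difference, labelled post hoc.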